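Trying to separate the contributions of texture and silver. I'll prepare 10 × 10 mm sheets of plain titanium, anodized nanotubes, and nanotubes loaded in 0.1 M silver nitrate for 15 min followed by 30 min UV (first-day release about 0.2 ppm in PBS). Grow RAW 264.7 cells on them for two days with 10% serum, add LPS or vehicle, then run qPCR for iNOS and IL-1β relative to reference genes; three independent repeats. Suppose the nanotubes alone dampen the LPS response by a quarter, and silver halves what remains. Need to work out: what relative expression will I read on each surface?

The two effects multiply, since silver acts on what the nanotubes leave: 0.75 × 0.5 = 0.375. Whether qPCR returns those numbers depends on what else differs between the surfaces.

One possibility is that silver injures the cells and shifts the reference genes. A release of 0.2 ppm is roughly 2 μM, and although PBS only approximates culture medium, chloride and serum proteins bind most dissolved silver. Substantial toxicity is therefore unlikely. Differences in cell number cancel on normalisation, and mimicking or erasing the silver effect would require a full cycle of shift in the references at equal RNA input, which would be easy to see.

The silver sheets also receive UV, which makes titania more hydrophilic. That change is likely to be largely blunted by serum coating and two days of culture, and is unlikely to rival a twofold effect. Giving the unloaded nanotubes the same UV exposure would remove the difference cheaply.

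The calibrator needs more care. Unstimulated iNOS and IL-1β are low and variable, so dividing each surface by its own vehicle control introduces denominators that need not cancel. A single calibrator avoids this, with vehicle samples reported alongside. RNA should come from sheets moved to fresh wells, so that cells on the surrounding plastic do not dilute the comparison.

With LPS-treated plain titanium set to 1, the expected readings for both genes are 1.00 on plain titanium, about 0.75 on nanotubes and about 0.38 on silver-loaded nanotubes. These correspond to normalised Ct values about 0.4 and 1.4 cycles later than on plain titanium. Vehicle samples should lie near zero on this scale. Texture accounts for a 25% reduction and silver for a further 50% of the remainder, giving 62.5% overall.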